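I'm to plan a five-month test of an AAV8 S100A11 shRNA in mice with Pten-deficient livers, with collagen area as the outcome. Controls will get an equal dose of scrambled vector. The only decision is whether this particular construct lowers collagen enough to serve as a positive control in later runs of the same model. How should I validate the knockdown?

The capsid load might itself affect the liver, but the equal control dose covers that.

What gives me pause is the duration. Suppressing one protein for months can lower a relative without changing its RNA, and then the target gets undeserved credit. S100A11 knockdown can do this to S100A10, whose loss also reduces fibrosis. Labs' findings on S100A10 are mixed, so anyone assigning the benefit to S100A11 should check by blotting their treated livers.

But am I assigning it to anything? A positive control needs only to lower collagen in this model. If S100A10 loss helps, that is part of what the construct does, and no S100A10 result could change our decision.

I'll confirm target loss by routine RT-qPCR in the endpoint livers, compare collagen between groups, and report the difference as the effect of the treatment.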